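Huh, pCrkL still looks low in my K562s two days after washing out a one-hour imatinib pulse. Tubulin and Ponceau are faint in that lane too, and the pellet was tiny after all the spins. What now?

That lane is underloaded, so you can't yet say pCrkL is low. Faint tubulin, faint Ponceau and a tiny pellet all point to too few cells. After a thorough imatinib washout, I'd expect pCrkL to recover within hours and be around baseline by two days.

If you have lysate left, run a BCA and reload equal protein, ideally 15 to 20 µg per lane. If it's too dilute, bring the control down to match. Read pCrkL against total CrkL, and include half and quarter loads of control to show what normal phosphorylation looks like in a faint lane. If the ratio matches the control, signaling has recovered and you're done.

Most likely you lost the cells during the washes. For a repeat, start with 2 to 3 million per condition, spin at 300 g for five minutes in 15 mL conicals in a swinging bucket, and leave a little liquid over the pellet. Wash three times with 10 mL of warm complete medium, and put the DMSO control through the same spins. Then recount and reseed both at about 200,000 viable cells per mL. At harvest, take equal cell numbers, wash once in cold PBS, and lyse in 50 to 100 µL per million cells with protease and phosphatase inhibitors.

The other possibility is that the pulse killed or arrested them. That's unlikely around 1 µM, but at tens of micromolar enough drug can linger in cells to matter. Trypan blue counts right after washing and at 48 hours will separate the two: an immediate drop means handling, while a later deficit against the washed control means drug.

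Collect samples at the end of the pulse and at 4, 24 and 48 hours to see both inhibition and recovery. If the ratio stays low with equal loading and healthy cells, add another medium change an hour or two after washout to remove drug that has leaked back out.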